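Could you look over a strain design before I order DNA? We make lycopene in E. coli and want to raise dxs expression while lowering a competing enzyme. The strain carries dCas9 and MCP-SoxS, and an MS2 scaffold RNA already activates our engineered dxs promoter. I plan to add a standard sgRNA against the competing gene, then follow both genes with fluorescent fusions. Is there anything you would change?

Build the knockdown guide on the same MS2 scaffold as your dxs guide. A plain sgRNA appears to capture shared dCas9 more effectively, so it could erase much of your activation even without binding DNA. Aim the rebuilt guide downstream of the competing gene's promoter, where it still represses despite recruiting SoxS.

Results differ between labs, and the explanation is inferred, so check your strain. Confirm the knockdown, then substitute a targetless guide on that scaffold. Expressing it should leave the dxs signal unchanged. If the signal falls, lower that guide's expression.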